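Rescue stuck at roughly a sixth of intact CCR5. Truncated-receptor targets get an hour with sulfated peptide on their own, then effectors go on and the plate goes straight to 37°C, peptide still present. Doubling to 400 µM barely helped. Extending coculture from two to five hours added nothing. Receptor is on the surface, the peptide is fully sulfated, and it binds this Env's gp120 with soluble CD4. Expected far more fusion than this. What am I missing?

My best bet is that the complex has no time to assemble. The peptide binds gp120 quickly once CD4 has opened it, so the hour on targets alone probably does little. The slow step appears to be engagement of the truncated receptor, which takes hours and needs peptide already bound. At 37°C, triggered Env probably inactivates first, which would explain why extra time adds nothing. Mix effectors, targets and 200 µM peptide together, spin at 200 g for two minutes, and hold at about 27°C for two hours in HEPES-buffered medium. Then warm quickly to 37°C for two hours without washing. Keep peptide present for the whole hold, since adding it late loses the benefit. Use the warmest temperature that blocks fusion for each receptor. Intact CCR5 needs about 18°C, where the truncated one engages poorly. To check the arrest, add a saturating gp41 inhibitor to spare wells just before warming, which should leave essentially no fusion. The gain can be severalfold but depends on the Env, and it shows capacity for rescue rather than efficiency at 37°C.

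Next is receptor density. Being on the surface may not be enough, because weakened coreceptors depend steeply on expression, and more peptide can't compensate. Compare both lines with a second-loop antibody such as 2D7, check CD4 too, and sort for high expressers if either is low.

Third, this Env may simply use the split receptor poorly even with a hold. Binding to soluble gp120 doesn't guarantee triggering of the trimer, so a sixth could be near its ceiling, but try longer holds before concluding that. Peptide loss in warm serum is less likely given the flat dose response, but a serum-free well with a top-up at one hour covers it.

One experiment should separate these. Compare your current protocol with the hold, each on truncated targets with and without peptide, intact CCR5, and coreceptor-negative cells. Subtract the no-peptide background and normalise within each protocol, since the hold may help intact CCR5 too. A rise in relative rescue points to assembly, while improvement only in high expressers points to density. Include intact CCR5 plus peptide, because these peptides can also inhibit fusion, and if yours does, titrate down through 100, 50 and 25 µM.

If nothing moves, try another R5 Env, such as ADA or YU2, and run a second-loop blocker or maraviroc to confirm that the modest rescue is specific.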